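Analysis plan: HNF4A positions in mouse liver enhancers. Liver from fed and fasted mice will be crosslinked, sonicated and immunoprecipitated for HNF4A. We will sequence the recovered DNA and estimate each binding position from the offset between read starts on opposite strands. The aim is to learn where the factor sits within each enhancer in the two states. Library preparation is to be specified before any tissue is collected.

Because positions will come from strand-specific 5′ ends, adapter attachment is part of the measurement. In crosslinked, sonicated yeast chromatin, on-bead Tn5 tagmentation leaves many ends on the wrong side of a site and resolves it less sharply than ligation. Whether this extends from a few yeast factors to liver is unsettled. Adopting tagmentation would require duplicate split ChIPs, matched for size selection and depth, showing similarly low background-subtracted wrong-side fractions with both preparations. We will therefore ligate adapters, shift each strand inward by half the peak separation and report summits.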